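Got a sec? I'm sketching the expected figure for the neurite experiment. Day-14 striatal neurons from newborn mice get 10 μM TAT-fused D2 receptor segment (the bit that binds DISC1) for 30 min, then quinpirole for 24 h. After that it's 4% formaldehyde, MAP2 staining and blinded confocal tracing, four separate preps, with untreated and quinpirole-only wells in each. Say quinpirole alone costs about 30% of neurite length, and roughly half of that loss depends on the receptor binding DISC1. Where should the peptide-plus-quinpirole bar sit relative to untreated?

Let's put untreated at 100 and quinpirole alone at 70. If half of that loss needs DISC1 binding, we have 15 points available to rescue. Now we ask what else our additions do.

TAT is strongly cationic, so it sticks to membranes, promotes endocytosis and can be toxic at high doses. Could it blunt quinpirole's effect by itself? To mimic our rescue, it would have to remove about half the response, or add comparable growth to already well-developed neurons. At 10 μM, short TAT fusions are generally tolerated, and we have no particular reason to expect an effect that large. A TAT-scrambled arm would support attribution to the segment, but this concern doesn't move our prediction.

Then there's the medium, whose proteases will degrade some peptide over 24 hours. The pretreatment gets it inside before receptor stimulation begins, and assuming we leave it on, uptake can continue. Fading inhibition could trim the rescue by a few points, but nothing here suggests it would erase it. Fixation and MAP2 staining come afterwards and are shared by all wells, so we can read the bars as comparable measures of mainly dendritic length.

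We'd draw peptide plus quinpirole at roughly 85% of untreated, about halfway between the quinpirole bar and the untreated bar, or slightly lower if blockade is incomplete. It should stay below 100 because the DISC1-independent half of the loss remains.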